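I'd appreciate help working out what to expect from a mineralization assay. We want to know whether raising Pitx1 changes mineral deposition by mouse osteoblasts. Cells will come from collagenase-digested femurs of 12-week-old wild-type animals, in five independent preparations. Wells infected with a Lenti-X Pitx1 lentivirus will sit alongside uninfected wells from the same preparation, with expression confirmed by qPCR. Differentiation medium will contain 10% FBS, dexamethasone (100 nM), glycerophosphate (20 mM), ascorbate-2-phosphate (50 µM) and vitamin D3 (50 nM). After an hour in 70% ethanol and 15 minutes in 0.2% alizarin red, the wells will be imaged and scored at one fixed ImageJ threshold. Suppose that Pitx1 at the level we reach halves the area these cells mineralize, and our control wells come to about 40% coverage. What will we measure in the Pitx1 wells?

Alizarin area scoring was established on osteogenic cultures that lay down collagen and mineralize it in discrete patches. It relies on calcium deposits reflecting cell activity and on enough unstained space remaining to resolve a change. Primary mouse bone cells supplied with ascorbate generally behave this way, and 40% coverage is well short of saturation.

Glycerophosphate at 20 mM is high and can cause nonspecific calcium phosphate precipitation. If ten of the 40 percentage points were background unaffected by Pitx1, the result would be 25% instead of 20%. Hiding the effect would require background to dominate the staining. That is unlikely with patchy deposits, particularly since phosphate release depends largely on the cells' own alkaline phosphatase.

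Infection could also suppress mineralization independently of Pitx1, which uninfected controls would not reveal. However, transduction at ordinary doses is usually well tolerated, and brief stress has weeks to fade during differentiation. A substantial effect would require lasting cell loss or impairment, and nothing here suggests either. An empty vector would confirm the attribution.

The Pitx1 wells should therefore measure about 20% coverage, roughly half that of their paired controls.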